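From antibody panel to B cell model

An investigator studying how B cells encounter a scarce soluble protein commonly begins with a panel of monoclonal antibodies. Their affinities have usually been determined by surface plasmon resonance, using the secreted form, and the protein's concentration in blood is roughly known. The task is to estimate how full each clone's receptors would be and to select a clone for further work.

Make that estimate on B cells bearing each antibody's membrane form. At matched surface immunoglobulin, titrate antigen from physiological to saturating concentrations, using uniform, rapid washes. Occupancy is the background-corrected signal divided by its plateau. Measure dissociation by adding excess unlabeled antigen to cells carrying labeled antigen. Prefer high physiological occupancy, backed by long retention.

Soluble affinities separate nanomolar from micromolar binders, but can misorder closer competitors even when antigen is monomeric and receptor numbers are equal. The evidence is slender and the cause unknown, so each candidate needs its own cellular measurement.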